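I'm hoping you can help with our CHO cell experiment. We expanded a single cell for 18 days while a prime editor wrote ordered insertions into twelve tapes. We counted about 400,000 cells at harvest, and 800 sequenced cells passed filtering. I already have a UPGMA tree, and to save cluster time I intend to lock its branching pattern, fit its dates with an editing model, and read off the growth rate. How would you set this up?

I would unlock the tree. Refitting dates on a locked UPGMA topology can return over double the real growth rate. Wrongly grouped cells share few leading edits, which may make their ancestors look very early.

1. Let SciPhy sample topology and times together, with twelve tape rates, unequal insertion probabilities and an origin of 18 days. Budget around two weeks, or use a random subset and accept less precision.
2. If you cannot, make sure your UPGMA distances respect edit order, scale each branch by 18/root height, and fit a birth-death-sampling model to those unchanged times. Dates may run early, and the interval ignores tree error.
3. Estimate the sampling fraction, then repeat with it held at 0.002. Holding it can bias growth, possibly because filtering is uneven.
4. Report net growth r, birth minus death, with its interval.
5. For each run, compare exp(18r) with 400,000 and ln(2)/r with your line's doubling time.

Support for these growth comparisons is limited, and your errors could differ, so do both checks even if you let growth vary over time.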